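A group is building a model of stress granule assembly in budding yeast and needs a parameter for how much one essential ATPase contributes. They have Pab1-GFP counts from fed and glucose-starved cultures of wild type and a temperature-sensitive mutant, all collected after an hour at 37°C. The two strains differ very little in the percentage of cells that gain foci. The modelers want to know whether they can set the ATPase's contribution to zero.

These counts arise from cells that experience both heating and protein inactivation. As a simple model, let wild-type induction, starved minus fed, be B × H, where B is unheated induction and H is the fraction remaining after heat. The mutant gives B × H × M, where M is the fraction remaining after inactivation. Their difference, BH(1 − M), vanishes as H falls, and an hour at 37°C can lower H.

Therefore, repeat with 10 minutes in prewarmed 37°C medium, or an hour at 33°C, keeping starvation at 10 minutes. Verify H is near one against unheated wild type, confirm inactivation, and then estimate M.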